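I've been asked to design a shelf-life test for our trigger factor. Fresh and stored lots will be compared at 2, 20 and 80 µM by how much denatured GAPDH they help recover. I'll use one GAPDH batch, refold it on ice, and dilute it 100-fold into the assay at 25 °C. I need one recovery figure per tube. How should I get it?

I'm tempted to use whatever reading time works for native enzyme. But that lets my readiest sample set the deadline for all the others, and any that are just behind will appear unable to perform. It reminds me of mutant mice whose uteri become receptive late: give the implantation signal on the normal day, and rescue looks impossible.

What would run behind here? Functional trigger factor keeps rebinding GAPDH subunits after dilution, so they assemble late even when nearly folded. Initial rates will undercount most at 80 µM. A partly dead lot might even outscore a fresh one there, by causing less delay.

I need to measure after assembly, then, and that can take upwards of ten minutes. I'll set the duration using fresh chaperone at 80 µM, starting with 45 minutes of readings every 15 seconds and generous substrate. Every trace will run until it stops steepening, with its lag noted separately. My recovery figure will be its steepest sustained linear slope as a percentage of that for equal native GAPDH, both corrected for the blank.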